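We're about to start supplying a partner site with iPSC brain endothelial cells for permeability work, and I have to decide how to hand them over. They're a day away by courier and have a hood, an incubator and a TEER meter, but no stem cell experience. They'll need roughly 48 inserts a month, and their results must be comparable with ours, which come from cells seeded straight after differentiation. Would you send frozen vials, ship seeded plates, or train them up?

I'd send frozen vials, since barriers travel badly and differentiation takes months to learn.

1. Freeze large batches on subculture day in endothelial medium with 30% serum and 10% DMSO. Allow 25 million cells monthly for 48 inserts of 0.33 cm², including spares.
2. Have them thaw onto collagen IV/fibronectin at one million viable cells/cm², with 10 µM Y-27632 for the first 24 hours to aid attachment. Use it on your fresh cells too, or plating stress may leave your TEER below theirs.
3. First compare fresh and thawed cells from three batches for TEER, permeability and efflux, then repeat at their site.
4. Ship on dry ice for liquid nitrogen storage, supply your medium and inserts, and spend two days teaching thawing and measurement against shared pass criteria.

Seeded plates could cover a pilot, but teach differentiation only if demand grows substantially.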